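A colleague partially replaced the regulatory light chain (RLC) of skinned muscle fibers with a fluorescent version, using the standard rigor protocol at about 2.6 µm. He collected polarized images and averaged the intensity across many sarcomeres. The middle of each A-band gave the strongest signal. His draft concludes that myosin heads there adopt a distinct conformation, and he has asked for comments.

These profiles form as incoming protein finds reachable sites, which in rigor lie preferentially outside overlap. Access seems to outweigh strain loosening RLC on attached heads, so RLC favors the central P-zone and troponin C the I-band. Brightness alone therefore cannot support his conclusion.

He should fit zonal label densities, including optical blur, and compare against uniform labeling, since laboratories report mixed results. Conformation should come from the polarization-derived order parameter P2, fitted as observed P2 = blur(density × P2) / blur(density). His claim needs a zonal difference in P2.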